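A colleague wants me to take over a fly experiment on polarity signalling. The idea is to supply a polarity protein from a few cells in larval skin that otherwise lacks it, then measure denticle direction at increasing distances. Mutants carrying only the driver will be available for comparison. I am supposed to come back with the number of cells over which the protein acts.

Those driver-only animals will do for clear responses next to the source. My difficulty is the next row out. Weak shifts occur there even in larvae without the protein's binding partner, probably nonspecifically, so simply finding the last altered row could add a cell to my answer.

I therefore need the partner mutant too, both with driver alone and with the same transgene added, on matched backgrounds. Its adjacent rows should show no clear repolarisation, which I will confirm.

I'll count distances using cell outlines and score blind, giving each row in each larva a value of (forward − backward)/(all denticles, counting sideways ones). Each mutant's shift is its transgene value minus its own baseline. I'll try experimental shift minus control shift, with a confidence interval across larvae, on the assumption that nonspecific effects are alike and additive.

I expect one cell. I'll request the partner mutant today, and extend the range only through consecutive cells that clearly outdo that control and turn with the cells between them and the source.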